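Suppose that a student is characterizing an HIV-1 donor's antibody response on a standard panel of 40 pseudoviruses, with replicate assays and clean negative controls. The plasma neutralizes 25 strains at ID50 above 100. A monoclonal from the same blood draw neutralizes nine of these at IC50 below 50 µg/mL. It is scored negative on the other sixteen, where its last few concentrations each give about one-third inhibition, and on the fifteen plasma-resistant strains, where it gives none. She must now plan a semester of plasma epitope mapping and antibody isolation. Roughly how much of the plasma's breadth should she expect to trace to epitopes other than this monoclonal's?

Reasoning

What does simple subtraction suggest? The monoclonal covers nine of 25 strains, leaving sixteen, or 64%, for other epitopes. But that assumes a negative score means the antibody does not recognize the virus.

Does it mean that here? On those sixteen strains, inhibition holds near one third across several concentrations. That looks like a plateau. Merely weak binding should give a curve that is still rising. A plateau suggests that the antibody neutralizes one fraction of the virions and misses the rest. HIV envelopes vary in glycosylation and conformation even within a cloned pseudovirus stock, so this is plausible.

Could it be noise or nonspecific inhibition? I think that unlikely. The assays are replicated and the controls are clean. More tellingly, the antibody does nothing to the fifteen strains that resist the plasma. Counting partial activity, it matches the plasma on all forty viruses. I would not expect that if unrelated specificities supplied most of the breadth.

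How could plasma pass 50% where the monoclonal cannot? More of the same antibody would not lift a true plateau. But one monoclonal is usually just one member of a diverse lineage. Its relatives could target the same site while tolerating more glycan forms or conformations. A second specificity remains possible, but the pattern does not require one.

She should expect little of the breadth, possibly none, to trace to other epitopes. I am fairly confident of that direction, though not of an exact number. I would plan the semester around isolating relatives of this antibody. As one early check, she should test the plasma against mutants lacking this epitope in several of the sixteen strains, where I expect titers to fall sharply.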